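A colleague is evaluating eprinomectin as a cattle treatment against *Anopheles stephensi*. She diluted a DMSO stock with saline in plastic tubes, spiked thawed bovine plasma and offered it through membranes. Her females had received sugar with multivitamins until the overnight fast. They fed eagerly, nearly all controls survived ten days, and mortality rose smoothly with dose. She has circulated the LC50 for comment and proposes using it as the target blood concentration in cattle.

Repeat the feeds in fresh whole cattle blood before setting any target. Eager feeding and healthy controls cannot show whether plasma changes a drug's lethality. With the related drug ivermectin, plasma is less deadly than equally dosed blood to *An. dirus*, yet deadlier to *An. minimus*. The reversal is unexplained, so neither another species nor reasoning about protein binding can supply her correction.

The next priority is diet, since continuous vitamins can push an ivermectin LC50 up by more than half. A short course avoids most of that and seems still to help survival. The repeat should run as follows:

1. Give new adults 5% multivitamin syrup with 5% sucrose for 48 hours, then plain 10% sucrose. Change the cotton every day.
2. Keep part of the cohort on sucrose alone for comparison.
3. Allow only water for 16–20 hours, and feed at 5–7 days old.
4. Make dilutions in compatible bovine plasma in amber glass, adding one volume to 99 volumes of blood. With saline and plastic, anywhere from a fifth to most of an ivermectin dose can disappear.
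5. Pilot a range covering the full response, including drug-free meals.
6. Hold engorged females on 10% sucrose and score them for ten days.
7. Fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), estimating background mortality b, slope h and LC50 from concentrations C.

If she later stores samples from treated cattle, she should freeze separated plasma, because mosquitoes may refuse thawed whole blood. Adding fresh, compatible red cells to a hematocrit of 0.35 gives a meal at 0.65 times the plasma concentration. She must test that mixture against fresh blood at identical, partly lethal doses.

These recommendations rest on ivermectin, one syrup and single colonies of two other species. Her sucrose-only group will help establish whether early vitamins keep b low without moving the eprinomectin LC50.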